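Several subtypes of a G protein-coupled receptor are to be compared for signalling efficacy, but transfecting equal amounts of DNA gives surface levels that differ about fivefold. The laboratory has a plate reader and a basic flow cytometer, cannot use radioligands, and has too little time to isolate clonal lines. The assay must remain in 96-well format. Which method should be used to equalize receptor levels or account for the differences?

I would titrate each receptor's DNA, measure surface expression by ELISA in parallel wells, and compare signalling at matched surface levels. This works with transient transfection in 96-well plates.

Give every subtype the same N-terminal FLAG or HA tag. Try twofold steps from about 1 to 64 ng per well, made up to 100 ng with empty vector. Split each transfection between two poly-D-lysine plates, using one for agonist concentration-response curves and the other for ELISA on lightly fixed, unpermeabilized cells. Subtract the empty-vector background and repeat on three days.

Plot maximal response against surface signal and compare subtypes where expression overlaps, favouring low levels because receptor reserve hides efficacy differences. If the ranges don't overlap, fit the operational model and normalize tau to surface expression, which requires a well-defined system maximum and a shared pathway. Avoid simply dividing maximal response by expression, because signalling saturates.

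Use the cytometer once to check your chosen doses, since equal well averages can conceal a few very bright cells. It can also replace the ELISA if you have few samples. If you need to reclone anyway and can read luminescence, an N-terminal HiBiT tag with extracellular detection is quicker and avoids washes.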